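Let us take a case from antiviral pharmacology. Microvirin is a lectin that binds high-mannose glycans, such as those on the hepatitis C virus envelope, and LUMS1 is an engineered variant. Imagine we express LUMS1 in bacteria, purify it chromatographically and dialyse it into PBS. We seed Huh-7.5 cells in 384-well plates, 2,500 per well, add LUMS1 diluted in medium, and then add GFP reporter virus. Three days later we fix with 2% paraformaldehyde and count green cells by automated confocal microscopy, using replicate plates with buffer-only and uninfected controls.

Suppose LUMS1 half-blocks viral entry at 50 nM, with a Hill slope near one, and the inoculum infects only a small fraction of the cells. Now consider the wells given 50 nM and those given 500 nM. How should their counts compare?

Picture a virion arriving in the well. LUMS1 is already there, so it meets the lectin while drifting towards the cells, and no wash removes that pressure. With a Hill slope of one, its relative chance of entering is 1/(1 + concentration/50 nM), which is one half at 50 nM and one eleventh at 500 nM. Because few cells are infected, successful virions rarely share a cell, so counts should track entry.

The cell, meanwhile, spends three days in your protein preparation. Toxicity could remove green cells and mimic inhibition, but it would take a loss of tens of percent to shift this comparison appreciably. At 500 nM, a small lectin amounts to only several micrograms per millilitre, purified and dialysed into PBS, and Huh-7.5 cells respond weakly to residual endotoxin. I would not expect much effect, and total nuclear counts in the same images would reveal it.

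Three days also lets an infected cell release progeny, if your reporter virus spreads. Those virions face the lectin again, which compounds inhibition. As a rough illustration, one secondary infection per primary infection in untreated wells would widen the ratio to about seven or eight. Modest spread therefore changes the number only a little.

Expect the 50 nM wells to have roughly five to six times as many green cells as the 500 nM wells, at about 50% and 9% of the buffer-only count after background subtraction. Secondary spread would tend to widen that gap.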